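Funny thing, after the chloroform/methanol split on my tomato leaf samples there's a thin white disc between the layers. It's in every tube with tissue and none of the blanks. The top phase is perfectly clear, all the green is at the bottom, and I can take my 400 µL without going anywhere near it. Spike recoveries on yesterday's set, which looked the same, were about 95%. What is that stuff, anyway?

It's mostly denatured leaf protein, a good deal of it Rubisco, probably with some fine cell wall debris and starch. Chloroform and methanol unfold the proteins, which then dissolve in neither phase and collect at the boundary when you spin. The blanks have no tissue, so they have no disc.

It's entirely normal, and with a clear upper phase and 95% recovery there's nothing to change. Keep taking your 400 µL as you are. If you ever nudge the disc, spin again for a few minutes in the cold before pipetting.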